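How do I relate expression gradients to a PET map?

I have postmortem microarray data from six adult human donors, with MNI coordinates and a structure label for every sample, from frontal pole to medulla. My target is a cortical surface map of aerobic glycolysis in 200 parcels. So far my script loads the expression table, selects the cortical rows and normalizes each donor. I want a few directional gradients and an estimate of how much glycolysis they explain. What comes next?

Your table reaches the medulla, yet your script selects cortex before learning anything from it. Move that selection to after the gradient fit, even though your target is purely cortical.

The tool to use is partial least squares (PLS) of expression against coordinates. You might expect cerebellum and brainstem to swamp it, but it seeks expression that covaries with location, and their differences help define the directions. Cortex alone offers weaker contrasts and can give gradients that explain glycolysis less well.

Start by correcting donor effects over all structures at once, since normalizing within structures removes those differences. Let X be centered expression and Y be standardized (|x|, y, z), which folds the hemispheres together.

On 70% of samples, use repeated tenfold cross-validation to pick the component count that best predicts coordinates. Expect about three. Evaluate on the other 30% and on left-out donors. Errors around a centimeter are reasonable with dense sampling, and the cortical poles tend to be worst.

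Refit on everything and multiply X by the rotation matrix R to obtain T = XR. The scores should run roughly front to back, top to bottom and midline to side.

Your cortical filter belongs here. Spread the cortical scores over the surface by distance weighting, with smoothing chosen by held-out score prediction. Average them and the PET values in your 200 parcels, then regress glycolysis on all scores jointly, with an intercept.

Check that regression against spin tests and a model containing only coordinates. For replication, refit on genes shared with an independent dataset, score it and correlate regional values, expecting the third gradient to be least stable.

Finally, run cortex-only PLS too and bootstrap the difference in R². The benefit rests on a single atlas, and extra samples could account for some of it.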